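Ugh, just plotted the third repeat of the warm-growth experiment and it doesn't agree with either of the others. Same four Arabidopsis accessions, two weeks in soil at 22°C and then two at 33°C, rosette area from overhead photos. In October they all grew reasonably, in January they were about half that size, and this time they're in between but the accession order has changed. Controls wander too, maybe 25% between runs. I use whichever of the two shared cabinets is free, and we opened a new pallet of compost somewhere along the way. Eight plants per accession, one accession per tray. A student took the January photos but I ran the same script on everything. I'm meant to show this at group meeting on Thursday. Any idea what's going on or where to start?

I'd suspect the cabinets for the overall size shifts and tray effects for the changing order. At 33°C, a degree or two matters a lot. Humidity may too, since hot, dry air can stall growth even in moist soil, and cabinets without humidity control often run drier in January. With one accession per tray, accession is also confounded with position and watering, so you effectively have one replicate per run.

Before Thursday, I'd do the following.

1. Check the January photos using pot width in pixels. The same script won't correct for camera height, and 40% more distance halves apparent area. Inspect the masks too, and remember that raised leaves look smaller from above.
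2. Match each run to its cabinet and compost using bookings and delivery dates. Three runs can suggest a culprit but won't prove one.
3. Plot warm area relative to each run's own controls, using growth since transfer if you have those photos. If the runs converge, the cause is probably shared, such as compost or imaging.
4. Log temperature and humidity in both cabinets at 33°C for a day at plant height, and measure the light.

Next time, use one warm cabinet and one compost batch, with two plants of every accession randomised in each of four to six trays. Keep the warm cabinet's humidity steady, trying 80% as a starting minimum. Rotate trays, include a ruler in photos and weigh the final rosettes.

On Thursday, show the three runs separately with individual plants. Say that the ranking is unresolved, and present the redesign.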